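A fly physiologist raising the voltage until a seizure occurs would naturally assume that unsuccessful shocks change nothing. Yet they can apparently suppress later seizures, possibly by draining synaptic vesicles, and can make one susceptible genotype look especially resistant.

A toxicologist might expect weeks of chromate dosing to load lung cells with ever more chromium. Instead, levels can settle below the first day's, for unknown reasons. Both assumptions overlook how responses can diminish with exposure.

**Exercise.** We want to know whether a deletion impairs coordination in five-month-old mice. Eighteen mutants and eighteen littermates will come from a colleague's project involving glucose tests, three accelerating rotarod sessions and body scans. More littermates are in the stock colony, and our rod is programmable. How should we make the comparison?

**Solution.** Some subjects will arrive having met the challenge, which may weaken its effect. Their accelerating sessions resemble the early shocks or weeks of dosing in pattern, although mice probably adjust by learning. Mutants can profit more from equal practice, so even a fast fixed-speed test might wrongly clear the deletion.

Use the untested stock littermates at five months, with fixed speeds of 20 to 32 RPM as their first motor test. If there are too few, give the transferred mice two trials with rapid reversals, and repeat their familiar protocol that week. Any null on the ordinary rod in those mice must be reported as following training, with compensation still possible.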